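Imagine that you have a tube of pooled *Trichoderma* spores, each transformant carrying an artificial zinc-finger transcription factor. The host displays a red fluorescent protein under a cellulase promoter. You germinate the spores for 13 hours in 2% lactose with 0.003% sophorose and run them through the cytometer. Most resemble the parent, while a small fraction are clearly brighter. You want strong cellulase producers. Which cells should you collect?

A hasty verdict that these cells are too young would cost you days and most of your sorted clones. Three days of induction followed by protoplasting is worthwhile when a library alters glycosylation, degradation or metabolism, whose benefits probably emerge only under heavy secretion. But what did we put into these cells? We added transcription factors, whose effects on the promoter can show early, and you can already see the bright fraction. So collect the brightest germlings as usual, grow them up, and check their cellulase output in flasks.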